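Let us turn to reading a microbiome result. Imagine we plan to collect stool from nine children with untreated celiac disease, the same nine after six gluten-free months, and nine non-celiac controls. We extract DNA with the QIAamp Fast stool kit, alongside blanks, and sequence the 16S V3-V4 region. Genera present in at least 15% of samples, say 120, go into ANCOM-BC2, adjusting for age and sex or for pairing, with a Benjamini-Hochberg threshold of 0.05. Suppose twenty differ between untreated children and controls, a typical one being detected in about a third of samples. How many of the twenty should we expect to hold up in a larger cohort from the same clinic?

A 5% false discovery rate tempts me to say nineteen, but that requires valid p-values, so I need to see how much evidence each genus carries. One detected in a third of samples appears in about six of the eighteen children compared. Even if all six fell in one group, an exact two-sided test would give about 0.009. Twenty discoveries among 120 require p-values at or below about 0.008. So a typical hit could barely approach the threshold with perfect separation, and its significance must come largely from model assumptions.

ANCOM-BC2's main fit treats zeros as missing, so it may be estimating an intercept, disease, age and sex from about six values. A few children with coincidentally similar counts can then produce a large effect with a misleadingly small standard error. Benjamini-Hochberg cannot repair that, and blanks cannot reveal it. If structural-zero detection is enabled, chance absence from one group can also be declared a difference.

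Selection compounds this, because the genera that pass are those whose effects these particular children exaggerated. The diet samples come from the same nine patients, so they provide no independent replication.

I would expect only a minority to hold up, roughly a handful and possibly none, although the exact number needs the new cohort. The best candidates are genera present in most children. I would check which hits pass the pseudocount sensitivity analysis and survive dropping each child in turn, then rerun the pipeline with shuffled disease labels to see how many discoveries it produces from nothing.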